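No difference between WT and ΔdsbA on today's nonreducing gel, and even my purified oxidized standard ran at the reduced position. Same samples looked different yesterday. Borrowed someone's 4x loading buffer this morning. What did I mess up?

The borrowed loading buffer almost certainly contains DTT or mercaptoethanol. Your purified oxidized standard is the giveaway, because nothing about the cultures could have changed its mobility. Reductant would collapse the standard, WT and mutant to the same position, and people often add it without relabeling the tube.

Ask the owner, then run a fresh aliquot of standard in three lanes: known nonreducing buffer, the borrowed buffer, and nonreducing buffer plus 50 mM DTT. Add WT and mutant in the nonreducing buffer and you may recover the experiment on the same gel.

- If the standard runs oxidized in your buffer and reduced in the borrowed one, you have your answer.
- If it runs oxidized in both, reductant probably spread from a neighboring lane today. Leave one or two lanes between reducing and nonreducing samples, and remember that many ladders contain DTT.
- If all three run together, either the standard has been reduced or the gel isn't resolving the shift. Try another stock with yesterday's gel percentage and run length.

For your own 4x buffer, use 250 mM Tris-HCl pH 6.8, 8% SDS, 40% glycerol and about 0.02% bromophenol blue. Label it as nonreducing and keep separate aliquots.

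Anything already mixed with the borrowed buffer is no longer useful for redox state, since removing the reductant won't restore the original disulfides. Those tubes are still fine for comparing total protein levels. Go back to unmixed material or yesterday's leftovers, or regrow if there are none.

If you aren't already blocking free thiols, add that to the next prep. Precipitate the culture with 10% TCA, wash with cold acetone, and dissolve in SDS buffer at about pH 7 containing 20 mM NEM. Give it 20 to 30 minutes at room temperature before heating. This stops the mutant's reduced protein from oxidizing during handling, though it won't protect against a reducing loading buffer.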